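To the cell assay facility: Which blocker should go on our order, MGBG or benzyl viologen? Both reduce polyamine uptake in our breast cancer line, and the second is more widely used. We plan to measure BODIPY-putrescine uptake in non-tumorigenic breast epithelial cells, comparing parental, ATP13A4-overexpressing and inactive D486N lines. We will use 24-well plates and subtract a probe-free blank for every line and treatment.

Reply: Fluorescence from the compounds themselves needn't decide it, since your matched blanks account for that.

What matters is that your evidence for both comes from a different line. Two inhibitors can look interchangeable in one cell while acting at different points on the way in. Change the cell, and one of those points may cease to matter.

These two do part company in your overexpressers. MGBG, a spermidine analog that competes for uptake, remains effective. Benzyl viologen leaves fluorescence at about the vehicle level, perhaps because it works on an upstream step that differs between cell types. With it, ATP13A4 would seem to contribute almost nothing, despite raising putrescine uptake about tenfold.

Order MGBG, listed in catalogs as methylglyoxal bis(guanylhydrazone). Apply it at 10 µM for 30 minutes, follow with 1 µM probe for two hours, and wash before cytometry. Give every line a vehicle partner, and check survival, as overexpressers tolerate the drug less well. Expect a fall in the wild-type overexpressers alone, and use the mutant to judge how much transport MGBG leaves unblocked.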